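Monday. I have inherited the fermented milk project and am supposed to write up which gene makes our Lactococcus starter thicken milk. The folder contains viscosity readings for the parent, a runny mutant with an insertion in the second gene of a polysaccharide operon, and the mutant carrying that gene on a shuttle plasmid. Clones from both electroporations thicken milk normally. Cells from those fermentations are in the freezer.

Before naming the gene, I need to know what else came back. The plasmid could have recombined at the locus and restarted silenced downstream genes, even in every clone from both batches. That mechanism is only thinly documented, but I can check. Using the frozen cells, I will compare downstream transcripts across parent, mutant and rescued clones, adding a vector-only fermentation. I will also run vector-to-chromosome PCR for integration and PCR from outside the cloned region for repair. Thick milk with silent downstream genes supports this gene. Restored transcription implicates only the operon.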